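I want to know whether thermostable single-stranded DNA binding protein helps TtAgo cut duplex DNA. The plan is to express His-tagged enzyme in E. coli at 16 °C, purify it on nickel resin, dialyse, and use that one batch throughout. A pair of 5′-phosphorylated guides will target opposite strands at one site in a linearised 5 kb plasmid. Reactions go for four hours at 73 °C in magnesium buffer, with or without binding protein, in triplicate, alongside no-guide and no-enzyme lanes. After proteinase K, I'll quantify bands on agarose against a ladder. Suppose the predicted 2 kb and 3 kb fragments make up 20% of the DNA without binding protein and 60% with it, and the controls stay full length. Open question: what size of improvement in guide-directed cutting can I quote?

Let's first work out what the bands measure. Stain follows DNA mass, and a cut 5 kb molecule keeps all its mass in the 2 kb and 3 kb pieces. Their combined share of the lane is therefore the fraction of molecules cut through both strands. Proteinase K removes bound protein that might otherwise shift or trap them.

Could we be crediting TtAgo with the work of an E. coli nuclease? A single nickel step can certainly carry some over. But it would have to cut a substantial share of the plasmid at our chosen site, and only when guides are present. Most E. coli nucleases die quickly at 73 °C, and any that acted during warm-up would tend to give a smear. Our no-guide lanes contain the same preparation and stay full length, while the no-enzyme lanes clear the other reagents. Provided those controls include the binding protein, as we would naturally arrange, contamination is not a credible explanation. Using one batch also keeps the amount of active enzyme equal across the comparison.

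Next we ask whether one four-hour reading tells us about speed. With simple first-order cutting, 20% and 60% would correspond to −ln(0.8) = 0.22 and −ln(0.4) = 0.92, roughly a fourfold rate difference. However, we need two nicks per molecule, and the enzyme may turn over poorly or fade with time, so a rate claim would need a time course. None of that affects the yield we measured.

We can therefore quote a threefold increase in guide-directed cleavage yield, from 20% to 60%, or 40 percentage points, after four hours at 73 °C. We attach the uncertainty from the triplicates and state that it applies to this target site, enzyme batch and binding protein concentration.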